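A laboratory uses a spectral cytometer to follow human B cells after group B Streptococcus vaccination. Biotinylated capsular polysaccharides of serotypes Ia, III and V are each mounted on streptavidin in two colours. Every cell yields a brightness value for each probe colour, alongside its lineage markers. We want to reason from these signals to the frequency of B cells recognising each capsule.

Most people would first dump monocytes, exclude streptavidin-decoy binders and count double-positive B cells. Consider, however, what makes a cell bright:

Signal = B cell receptor binding + streptavidin or dye binding + Siglec binding.

The decoy and second colour address the middle term. The last arises because these capsules carry α2,3-linked sialic acid, which Siglec receptors recognise. It follows the polysaccharide, so it appears in both colours and spares the decoy. Some B cells apparently bind this way, so neither dumping monocytes nor unmixing spectra removes it.

That term must therefore be reduced in the tube. Add unlabelled anti-Siglec-9 at 10 µg/mL before the probes. Timing is unsettled, but try 15–20 minutes on ice without washing.

Since all three capsules share the sugar, leftover binders should tend to take several probes. Give each serotype a unique colour pair, and calculate:

Frequency = B cells positive for exactly that pair ÷ all B cells.

Report multiple binders separately. Evidence for blocking is limited, so check in split samples that they decline while single-serotype cells persist.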